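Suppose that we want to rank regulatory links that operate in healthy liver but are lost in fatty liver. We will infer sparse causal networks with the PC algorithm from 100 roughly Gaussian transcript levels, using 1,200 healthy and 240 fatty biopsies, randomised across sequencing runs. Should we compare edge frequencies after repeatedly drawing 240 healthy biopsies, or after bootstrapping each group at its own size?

Batch effects are the usual fear, but randomisation keeps sequencing run from tracking diagnosis. More consequential is that we are calling something present in a well-sampled group and absent from a thinly sampled one. More observations reveal fainter relationships, so something common to both groups can seem exclusive to the larger. Discarding observations reduces that illusion, but also hides real differences.

Here, weak shared links will tend to look lost in disease. Yet with only 240 healthy biopsies per fit, links that truly are lost would often go undetected in healthy liver too, and sink down the list. Logic alone cannot say which error is worse. In sparse, roughly linear Gaussian networks, the sacrificed power usually costs more.

Take the second option. Resample with replacement, 1,200 healthy and 240 fatty biopsies at a time, and record the fraction of fits containing each edge. Rank by healthy frequency minus fatty frequency, accepting that some weak shared links will still score well.

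The choice depends on the direction of the question. To rank links gained in fatty liver, keep its bootstrap, but subtract frequencies from repeated draws of 240 healthy biopsies without replacement. Matching then costs no power in the group where the link must be found.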